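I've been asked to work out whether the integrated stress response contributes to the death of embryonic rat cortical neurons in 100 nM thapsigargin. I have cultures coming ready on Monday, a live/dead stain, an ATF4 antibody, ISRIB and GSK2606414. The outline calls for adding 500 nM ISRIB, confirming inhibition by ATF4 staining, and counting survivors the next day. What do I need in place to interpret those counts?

I should verify ISRIB by translation as well as ATF4, and add a 2 µM GSK2606414 arm to get ATF4 down. In this preparation, ISRIB gives a partial recovery of protein synthesis with ATF4 still almost fully induced. The PERK inhibitor gives similar recovery and strongly suppresses ATF4.

The outline could therefore fool me twice. I might discard a valid experiment because the nuclei stay bright. Or, if ISRIB saves no neurons, I might rule out ATF4 without ever having lowered it.

Other labs don't all get the same answer, so I need to see what our cultures do. Beside the survival plate, I'll set up sister wells with vehicle, thapsigargin, and thapsigargin plus each inhibitor. After five hours, one set gets 30 minutes of 50 µM homopropargylglycine in methionine-free medium, followed by click detection and imaging of single neurons. The other gets stained at six hours for MAP2 and nuclear ATF4.

I'll order the labeling reagents today and read each survival count against what that drug actually changed.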